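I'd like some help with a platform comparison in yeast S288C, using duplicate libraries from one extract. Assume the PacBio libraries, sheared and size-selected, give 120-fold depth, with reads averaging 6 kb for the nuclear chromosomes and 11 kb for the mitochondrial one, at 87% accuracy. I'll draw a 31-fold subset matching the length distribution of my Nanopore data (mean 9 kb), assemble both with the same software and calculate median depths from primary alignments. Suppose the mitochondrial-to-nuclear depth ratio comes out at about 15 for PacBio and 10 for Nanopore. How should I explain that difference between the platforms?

Before attributing this to the platforms, look at what else differs between the datasets. Sharing an extract fixes the starting mitochondrial copy number, but only the PacBio reads have then been selected computationally by length. That step cancels out of a depth ratio only if mitochondrial and nuclear reads are equally likely to be kept.

Here they are not. Your PacBio pool is mostly nuclear reads averaging 6 kb, so reaching a 9 kb mean requires preferentially keeping long reads. Mitochondrial reads, averaging 11 kb, are overrepresented among those. Going from 120-fold to 31-fold retains about a quarter of the bases, leaving plenty of room for selection. As a rough illustration, keeping 25% of nuclear bases and 38% of mitochondrial bases would turn a ratio of 10 into 15. The exact enrichment depends on the full distributions, but with an almost twofold length difference, that much or more is plausible. Duplicate libraries would reproduce it faithfully.

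Mapping could also differ, since yeast mitochondrial DNA is very AT-rich and the platforms make different errors. However, reads this long generally map well even at 87% accuracy, and median depth resists local dropouts. Losing a third of the mitochondrial coverage that way is less likely, provided both assemblies contain one complete copy of that genome.

The likeliest explanation is therefore that length matching inflated the PacBio ratio, and I would not report 15 versus 10 as a platform effect. Recalculate it from all the PacBio reads, or a 31-fold subset drawn without regard to length, mapping both datasets to the same S288C reference. I expect it to fall towards 10, possibly below. Any remaining gap would reflect the whole workflows, including shearing and size selection. Keep the matched subset for comparing assemblies, but not for estimating mitochondrial abundance.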